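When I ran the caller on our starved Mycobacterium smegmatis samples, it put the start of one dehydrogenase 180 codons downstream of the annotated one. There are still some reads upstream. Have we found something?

Possibly, but my best bet is a misplaced start call. Callers locate bacterial starts poorly from ordinary Ribo-seq, and the upstream reads suggest that the annotated start may still be used. There are three explanations worth considering, likeliest first.

1. The caller has reported only part of the gene. Some built for eukaryotes, notably Ribo-TISH and PRICE, often do this in bacteria. To check yours, count the annotated genes matched by a call on the same strand at 1%, 70% and 90% reciprocal overlap (each covering that much of the other). A steep drop, with nested fragments in the browser, suggests routine truncation, so this call alone would mean little. Uneven coverage can also mislead any caller. Starvation reduces initiation and causes pausing, so a sparse beginning followed by a strong pause can resemble a start. Suspect this if the call shifts between replicates or disappears when you mask the tallest peak, and keep the annotation if so.
2. A second, internal start makes a shorter protein. Expect a reproducible rise in coverage that persists to the stop codon, perhaps only in starvation.
3. The annotation is wrong. Expect the same boundary in every condition and homologues that begin near the new start. The upstream reads could then be background or a separate ORF.

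The quickest test is to plot strand-specific, uniquely mapped footprints for each replicate beside unstarved samples and RNA-seq, if you have them. Compare reads per codon before and after the proposed start, excluding about 15 codons around the starts and stop. If RNA-seq rises at the same place, you may have a shorter transcript.

Next, run BLASTP and InterPro. Losing 180 residues could remove much of a cofactor-binding domain, and conservation of that region argues strongly against misannotation. Look for a Shine-Dalgarno motif about 5 to 10 nt before the new start, and check published transcription start maps too. Leaderless translation is common in M. smegmatis, so a transcript beginning right at that codon is good support even without the motif.

If the candidate survives, tag the chromosomal gene at its C terminus and blot starved and growing cells. Look for a product about 20 kDa smaller that disappears when you mutate the internal start but survives a stop codon placed upstream, which excludes proteolysis. Retapamulin start-site profiling is the better investment if you have many such candidates.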